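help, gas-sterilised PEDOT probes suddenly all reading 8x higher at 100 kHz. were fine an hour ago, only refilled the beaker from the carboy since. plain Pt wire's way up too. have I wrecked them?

Almost certainly not. My bet is that the carboy holds deionised water or overly dilute buffer. At 100 kHz you're mostly measuring solution resistance, so an eightfold rise suggests roughly an eighth of the conductivity. The plain Pt wire rising too points away from the coating or sterilisation.

Rinse the beaker and electrodes, fill with 1x PBS from a separate, trusted bottle, and measure the Pt wire first at its usual immersion depth. If it returns to normal, give the probes five to ten minutes to equilibrate and rerun them. If you have a conductivity meter, check the suspect liquid too: 1x PBS should read around 15 mS/cm at room temperature, and I'd expect yours to be near 2.

If the wire still reads high in good PBS, the refill probably disturbed the setup. Make sure the counter and reference are properly submerged, tap any bubbles off the reference frit, and dry and reseat the clips. Failing that, swap the reference, then test the leads and instrument with a dummy cell or 1 kΩ resistor.

A brief spell in water shouldn't harm PEDOT, and a full spectrum matching your earlier one will confirm that. Repeat anything measured since the refill, and label the carboy before it catches someone else.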